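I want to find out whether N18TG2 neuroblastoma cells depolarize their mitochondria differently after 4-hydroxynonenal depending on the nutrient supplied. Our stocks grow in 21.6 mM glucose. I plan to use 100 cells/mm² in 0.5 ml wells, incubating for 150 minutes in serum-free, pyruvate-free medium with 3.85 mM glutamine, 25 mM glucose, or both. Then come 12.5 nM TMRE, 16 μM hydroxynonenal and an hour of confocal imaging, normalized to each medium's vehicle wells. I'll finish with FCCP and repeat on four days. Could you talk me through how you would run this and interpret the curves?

Let's first check whether anything runs out. Assuming wells of 1 to 2 cm², you have 10,000 to 20,000 cells with 12.5 μmol glucose, 1.9 μmol glutamine, or both. They should consume roughly tens of nanomoles over 3.5 hours, so both nutrients last. The 8 nmol of HNE dwarfs roughly 0.1 nmol of cellular glutathione, making this a substantial challenge.

Glutamine outnumbers HNE about 240-fold and could conceivably scavenge it. However, its amine is mostly protonated and far less reactive than a thiol. At a rough 0.001 to 0.01 per molar per second, it would remove about 1 to 13% in an hour, too little to explain a large difference.

High glucose might seem to exaggerate the contrast, but 25 mM is only 16% above what these cells are adapted to, and glucose use is already approaching saturation at physiological levels. It is unlikely to create the effect.

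TMRE needs roughly 20 to 40 minutes to equilibrate, which could overlap an early response. Load it during the last 40 minutes of the incubation, confirm a steady baseline and keep it present throughout. The cells should take up at most a few percent of the 6 pmol supplied, and 12.5 nM is normally non-quenching, so depolarization will lower the signal.

Your design should answer the question. Hold temperature and pH steady, add freshly diluted HNE or vehicle, and image every two to three minutes at low laser power. Subtract the post-FCCP floor, scale each well to its baseline, then divide by its medium's time-matched vehicle curve. Compare onset, slope and loss at 60 minutes across the four days, checking raw baselines too. An earlier or deeper fall means greater susceptibility in that medium. If the combined medium tracks the more resistant single nutrient, that nutrient protects, and if it tracks the more sensitive one, that nutrient probably sensitizes. A sustained signal shows maintained potential, whether supported by respiration or by glycolytic ATP.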